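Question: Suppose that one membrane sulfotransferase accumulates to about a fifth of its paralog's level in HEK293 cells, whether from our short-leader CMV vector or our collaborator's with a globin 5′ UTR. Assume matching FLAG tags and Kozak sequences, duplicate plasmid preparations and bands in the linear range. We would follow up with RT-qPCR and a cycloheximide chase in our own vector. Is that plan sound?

Best answer: Whenever someone sets out to explain why one candidate trails another, I ask whether the test conditions simply suit the leader better. With plasmids, a shared backbone can hold down one coding sequence much more than its relative, possibly through the 5′ untranslated region. The supposed protein difference can then evaporate after subcloning.

If that were happening, you would expect the ratio to move when that region changes. In your scenario, it stays at a fifth across two different leaders, with tags and start-codon context fixed. That makes an intrinsic cause more plausible, and is just the point at which mechanistic work becomes worthwhile.

Go ahead in your own vector. Measure both mRNAs, and run the chase with each protein normalized to its own starting level.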